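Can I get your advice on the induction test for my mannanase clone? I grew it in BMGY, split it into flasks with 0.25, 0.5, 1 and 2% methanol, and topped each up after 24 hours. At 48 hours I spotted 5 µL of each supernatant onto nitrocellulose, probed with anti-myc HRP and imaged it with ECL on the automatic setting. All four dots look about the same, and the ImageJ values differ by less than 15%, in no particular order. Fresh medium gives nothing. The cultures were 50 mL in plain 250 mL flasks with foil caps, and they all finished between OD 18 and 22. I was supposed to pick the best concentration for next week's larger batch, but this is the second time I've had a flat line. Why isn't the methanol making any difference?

My best bet is that the blot is saturated, since neat supernatant can overload the membrane or ECL reaction even on automatic exposure. Spot 2 µL of twofold dilutions of your saved supernatants, down to 1:128, and take several fixed exposures. Compare only where signal halves with dilution, and include induced parental strain supernatant to check background. A DNS assay on locust bean gum would give an independent comparison.

If they still match, oxygen is probably limiting methanol use in those plain flasks. Repeat with 25 mL in baffled 250 mL flasks with breathable closures at 250 rpm. Pellet and resuspend in BMMY first, because leftover glycerol represses AOX1.

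If it stays flat, methanol isn't limiting. Use 0.5 to 1% daily next week and prioritise aeration.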